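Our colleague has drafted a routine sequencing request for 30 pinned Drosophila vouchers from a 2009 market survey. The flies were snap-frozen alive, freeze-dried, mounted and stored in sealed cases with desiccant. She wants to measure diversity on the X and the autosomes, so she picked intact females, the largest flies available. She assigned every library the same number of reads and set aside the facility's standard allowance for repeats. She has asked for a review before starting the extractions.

Go ahead with the females and the even allocation. They supply more tissue and two X chromosomes apiece, whereas males would supply one at half depth.

Picking the largest specimens can go wrong when tiny insects were left to dry in air, as in old museum series. Preservation then appears more important than mass. A male weighing 1 mg can produce a good genome after a century or more, and weak libraries tend to come from females, possibly because decay continues longer in a body that dries slowly. Not every laboratory finds this, so it needs checking in any collection where it might apply. These vouchers, however, were frozen alive and dried while frozen. Neither sex had time to decay while moist, and the standard allowance is reasonable.

The work can proceed in the normal order.

1. Photograph each voucher and record its label and sex.
2. Extract each fly separately in lysis buffer with proteinase K, and carry an extraction blank alongside.
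3. Measure DNA yield and fragment size, and choose the library preparation and read length to suit. There is no need to assume the roughly 50 bp inserts typical of very old flies.
4. Pool the indexed libraries evenly and run them at low depth. Verify their quality from insert length, mapped fraction and duplication, and rebalance the pool if necessary.
5. Sequence to the target depth, then flag any genome under 10× depth or 80% breadth.
6. Spend the repeat allowance on flagged libraries that still contain unread unique molecules. For any that remain weak, call the most frequent base at each site and count a single allele.
7. Confirm that X depth divided by autosomal depth is close to 1. A value near 0.5 indicates a male, whose X should be counted once.

The request can be submitted as drafted.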